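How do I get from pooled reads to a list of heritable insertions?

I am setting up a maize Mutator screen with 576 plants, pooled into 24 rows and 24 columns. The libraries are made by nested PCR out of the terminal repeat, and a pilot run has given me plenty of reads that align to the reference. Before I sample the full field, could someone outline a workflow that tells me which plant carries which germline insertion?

Best answer: Base your calls on the same site appearing in independently sampled row and column pools, and accept evidence from either end.

Requiring both junctions or a heterozygote-like count discards real insertions. Each junction has its own repeat variant and flank, and small efficiency differences probably compound during PCR. Counts can differ hundreds of times over, and something like a quarter of sites may show just one end despite deep sequencing. A given insertion, however, is recovered similarly in different pools.

1. Collect row and column leaves from opposite sides of each plant, preferably from transposition-inactive plants. Shared tissue would let somatic sectors pass.
2. Keep reads with the expected transposon bases beyond the primer and an alignment starting near the junction.
3. Shift reverse-read starts eight bases left to account for the nine-base duplication. Sum both ends, keeping one-ended sites.
4. Allow up to four equally good alignments, pick each insertion's best-supported location, and flag ties.
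5. Merge positions within about three bases only if they share pools, since distinct insertions can be adjacent.
6. Multiply each count by the mean pool total divided by its own pool's total. Set a low floor from background in unrelated pools.
7. Call sites above the floor in exactly one row and one column. Do not insist on matching counts, as tenfold differences occur.
8. Label single-axis sites probably somatic and ubiquitous sites ancestral. Sites in several rows and columns are shared germinal insertions that need genotyping for assignment.

Afterwards, check that row and column counts correlate and that calls spread evenly over pools. Pools rich in single-axis sites suggest active plants, so scrutinize their intersections. Measure end bias among your own calls, because it depends on the protocol. Finally, test progeny, including weak and one-ended calls, since two-axis detection only implies inheritance.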